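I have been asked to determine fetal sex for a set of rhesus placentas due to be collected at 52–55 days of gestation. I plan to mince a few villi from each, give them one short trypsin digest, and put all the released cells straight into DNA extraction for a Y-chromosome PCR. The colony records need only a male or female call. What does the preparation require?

Above all, I must pick off the maternal decidua and wash out the blood, so that the DNA I test belongs to the conceptus.

Does it matter that I am taking only the first cells released? It would if I wanted uniform trophoblast cultures. With rhesus villi of this age, rounds 1–3 of serial mild trypsin digestion give only about 40% cytokeratin 7-positive, vimentin-negative cells after Percoll and plating, whereas rounds 4–8 give over 90%. For culture work I would run all eight, keep the last five and stain for both markers.

These cells, though, go straight into DNA extraction. Trophoblasts and villous stromal cells both come from the conceptus and carry the same sex chromosomes, so their proportions cannot change the call. Hours of further digestion would tell me nothing more.

I will include known male and female DNA, a no-template control, and an autosomal target so that a failed reaction is not read as female. One short digest per placenta will do, and I am going ahead with it.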